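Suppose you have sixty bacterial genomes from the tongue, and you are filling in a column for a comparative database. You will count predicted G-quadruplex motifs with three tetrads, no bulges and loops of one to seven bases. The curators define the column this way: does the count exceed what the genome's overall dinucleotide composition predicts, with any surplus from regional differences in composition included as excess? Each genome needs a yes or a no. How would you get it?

Before you choose a null, read the question it has to answer. There is a trap nearby. When people call an oral bacterium enriched on the strength of a genome-wide shuffle, that call fails about four times in five against a shuffle that preserves composition within 1-kb windows. So for a general claim of enrichment, you run both and report both.

Now look at our curators' definition. They ask about overall composition, and they count regional effects as part of the excess. A genome whose surplus disappeared under a local shuffle would still deserve a yes in this column. The ordinary genome-wide null is exactly the right comparison.

So here is what you do. Scan both strands of each assembly, with a fixed rule for overlapping hits, and call the total O. Then shuffle each whole contig, preserving its dinucleotide counts. Make ten to fifty randomized genomes this way, scan them with identical settings, and call their mean count E. If E is close to zero, make more, and don't be impressed by an enormous ratio.

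You may be tempted to save time with length times GC over two, with that fraction raised to the twelfth power. Please do the shuffles. That formula predicts too few motifs at low GC and too many at high GC.

Next, calculate the probability that a Poisson variable with mean E is at least O. That's your one-sided p-value. Apply the Benjamini–Hochberg correction across all sixty genomes, using a threshold you chose beforehand. For genomes that pass, add a note listing motif sequences that recur, since repeats sometimes contribute to the total. The note doesn't alter the answer.

Keep the curators' definition above the column, enter yes for the genomes that pass, and enter no for the rest.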